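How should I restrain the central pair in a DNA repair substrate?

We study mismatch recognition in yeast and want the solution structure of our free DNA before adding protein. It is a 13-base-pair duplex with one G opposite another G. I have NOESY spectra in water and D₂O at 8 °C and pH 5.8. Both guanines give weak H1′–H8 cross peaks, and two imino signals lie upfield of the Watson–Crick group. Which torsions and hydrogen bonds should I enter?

**Best answer:** Start with a Hoogsteen pair whose guanines take turns being syn, and test it with an N1-methylguanine version of your duplex before fixing any torsions.

Normally, a syn H1′–H8 contact (2.5 Å) gives about ten times the NOE of an anti one (3.7 Å). Swapping between syn–anti and anti–syn can broaden that strong peak so much that both bases appear anti. Your iminos cannot settle the matter either. An imino bonded to a carbonyl resonates upfield, and an exposed one can survive there in cold, acidic buffer.

1. Draw bonds from the anti base's imino to the syn base's O6, and from the anti amino group to the syn N7. Leave the syn imino facing water.
2. Inspect the spectra for broad aromatic and NOESY peaks and extra iminos from adjacent pairs. Derive no distances from broadened peaks. Symmetric flanks mean that both residues contribute to each mismatch imino, whereas asymmetric flanks may favor one orientation.
3. Order a strand with N1-methyl-2′-deoxyguanosine at the mismatch. It cannot donate an imino bond but fits the syn position, so it traps one orientation. The 8-bromo analogue, which favors syn, is an alternative.
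4. Record an aromatic carbon–proton correlation spectrum. Look for a C8 roughly 4 ppm downfield of helical anti guanines, then confirm that its H1′–H8 NOE approaches the cytosine H5–H6 intensity.
5. Overlay the two imino spectra. The syn imino should vanish while the anti imino and the rest barely move. Widespread changes warn that the methyl may have imposed a structure that your repair substrate does not have.
6. Calculate each orientation separately, without the shortened C1′–C1′ distance used for purine–pyrimidine Hoogsteen pairs.

The trapping evidence covers only a few short duplexes near pH 5.4, so keep the model provisional until your own DNA passes steps 4 and 5.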